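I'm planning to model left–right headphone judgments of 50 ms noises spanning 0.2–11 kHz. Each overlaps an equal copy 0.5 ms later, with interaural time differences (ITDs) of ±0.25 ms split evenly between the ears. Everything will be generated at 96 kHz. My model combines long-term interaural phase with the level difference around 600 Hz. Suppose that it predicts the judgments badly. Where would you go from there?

Rounding of the delays is the usual suspect, but yours are all whole numbers of samples at 96 kHz.

Both of your inputs, however, are reductions of something that keeps changing sign. Reading such a quantity at one point exaggerates its overall influence. Averaging it can do the opposite, hiding an influence that appears once some moments count for more.

Your level input makes the first error, because 600 Hz strongly favors the lag while other frequencies favor the lead. Your phase input probably makes the second. The model will say lag where people mostly say lead, and turning up a neutral phase term won't rescue it.

Interference sends the image to the lag when its level differences agree across frequency, at a delay equal to the ITD. With your alternating pattern the lead takes over, helped by the overlap itself. Emphasis on ITDs during rising envelopes is a plausible explanation, though unproven, and it is what I'd model next.

Sum the sounds at each ear, apply gammatone filters over 0.2–1.5 kHz, and extract Hilbert envelopes and phases. Divide the interaural phase difference by 2πf for instantaneous ITD. For each band and ear, standardize the envelope derivative over the overlap to get z, then multiply the two ears' weights, each 1/(1+exp(−z)). Accumulate weighted histograms over the whole stimulus, averaging across bands and about 100 tokens. The unweighted overlap should center near zero, and weighting should shift it toward the lead for identical noises but not for independent ones.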